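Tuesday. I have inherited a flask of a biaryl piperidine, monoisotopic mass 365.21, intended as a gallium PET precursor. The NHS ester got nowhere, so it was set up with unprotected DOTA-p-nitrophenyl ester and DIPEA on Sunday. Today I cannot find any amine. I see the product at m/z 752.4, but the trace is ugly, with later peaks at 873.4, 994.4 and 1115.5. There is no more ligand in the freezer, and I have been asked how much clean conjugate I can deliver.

Most people would cut out the 752.4 peak and accept a poor yield. But my other ions climb in steps of 121.02, matching amine + 386.18 + 121.02n + a proton for n = 1, 2 and 3. That points to my conjugate with extra p-nitrophenyl groups on the chelator. Heat removes those, so injecting now would send usable material to waste.

I will stir the mixture at 70 °C for 3 hours, with the DIPEA still in it, since concentrating or acidifying first should slow the cleavage. With no spare ligand, I will try an aliquot first.

Afterward I want to see those three ions gone and 752.4 stronger. Free nitrophenol proves little, as excess reagent releases it too. If adducts linger, I will keep heating and sample hourly unless decomposition starts. Only then will I cool, evaporate, run the C18 purification and lyophilize.

I cannot promise a figure yet. The benefit is not well quantified, and nitrophenyl absorbance inflates the adduct areas, so I will compare the product peak before and after.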